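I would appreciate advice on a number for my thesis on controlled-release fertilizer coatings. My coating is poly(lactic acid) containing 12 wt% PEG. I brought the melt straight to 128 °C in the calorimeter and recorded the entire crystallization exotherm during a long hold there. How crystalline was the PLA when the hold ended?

Using the heat per gram of coating would understate the PLA's crystallinity, so first divide by its actual mass fraction, nominally 0.88.

PEG confuses the choice of crystal form when crystallization occurs below about 100 °C, where unexpected α can be mistaken for α′. Your crystals grew at 128 °C, so the conventional choice of α is right.

Evaluate Δhα = 45.7 + 0.74T − 0.0011T² at T = 128 °C to obtain about 122 J/g. Divide your corrected heat by that value, and give the equation in your thesis.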